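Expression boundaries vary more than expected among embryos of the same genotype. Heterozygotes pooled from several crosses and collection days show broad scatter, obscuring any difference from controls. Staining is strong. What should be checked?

Check staging first. Expression boundaries move as embryos develop, so pooling slightly different ages can easily hide a genotype effect. Plot boundary position against a morphological clock, such as membrane invagination if these are fly blastoderms, and color the points by cross and collection day. A trend along that clock calls for narrower stage bins or stage as a covariate.

If the points cluster by cross, suspect parental genotype or background. Heterozygotes from carrier mothers can receive different maternal supplies than those from carrier fathers, so separate the cross directions and compare each with its own wild-type siblings. Two clusters within one cross should prompt a genotyping check. Clustering by day points to temperature or handling, which you can control by collecting and staining both genotypes together.

Next, remeasure about ten embryos blind. Use a consistent orientation, express positions as a fraction of embryo length, and define boundaries at half-maximal intensity in unsaturated images, since saturation makes domains look wider.

For the next round, use one cross direction and aim for about 20 stage-matched embryos per genotype in each of three collections, estimating the difference within each collection. If heterozygotes still scatter more than their siblings, compare the variances directly, because reduced dosage may make the boundary less precise.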